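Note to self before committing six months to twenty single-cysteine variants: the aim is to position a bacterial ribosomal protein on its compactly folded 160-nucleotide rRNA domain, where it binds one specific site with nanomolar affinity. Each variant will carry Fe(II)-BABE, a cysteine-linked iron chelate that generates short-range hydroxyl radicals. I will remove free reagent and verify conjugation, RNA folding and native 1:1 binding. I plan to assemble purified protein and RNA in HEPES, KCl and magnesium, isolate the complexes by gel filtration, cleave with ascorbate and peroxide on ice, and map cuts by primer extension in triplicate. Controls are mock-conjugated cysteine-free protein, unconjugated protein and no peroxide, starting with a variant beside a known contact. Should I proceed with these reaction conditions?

The chemistry has to deliver radicals to RNA near the tether while the complex stays native, so the buffer is the first thing to question. HEPES does scavenge hydroxyl radicals. However, yours are generated right beside their target, and ordinary buffer concentrations mainly intercept those that wander further away. As a matter of general knowledge, HEPES is compatible with tethered iron probing, and you list no glycerol or thiol that would add much quenching.

Could magnesium displace the iron? An EDTA-type chelator binds iron many orders of magnitude more tightly, so appreciable exchange during a brief, cold reaction is unlikely. Stray reagent could cut everywhere, but you remove it, and the mock-conjugated cysteine-free protein would reveal carryover or attachment elsewhere.

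A more serious possibility is that a basic ribosomal protein binds secondary sites and produces convincing cuts in the wrong place. Here you have one specific site, verified 1:1 binding and gel filtration to remove excess protein. Dissociation on the column is conceivable, but nanomolar affinity should keep the complex largely intact at the usual micromolar loading, and you are collecting the complex itself. A probe that disrupts folding or binding should fail the checks you already plan.

That leaves interpretation. Compact RNA can stall reverse transcriptase, but such stops will also appear in the unconjugated and no-peroxide lanes. Primer extension cannot read beneath its primer, which limits coverage at that end without invalidating cuts elsewhere. Some variants will probably point into solvent and yield nothing, but twenty positions give you room for that. Finally, a general failure of cleavage would show up in your first variant, beside the known contact, long before six months were spent.

None of these objections survives well enough to justify a change, and I am fairly confident the conditions will work. Proceed as written, beginning with the known-contact variant.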